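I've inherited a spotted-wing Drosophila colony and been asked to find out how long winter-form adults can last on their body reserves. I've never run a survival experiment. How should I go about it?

Rear winter-form adults, hold them in the cold with water but no food, and count deaths until all have died. Pilot a few vials first, because survival can run to weeks in the cold, compared with days at room temperature.

1. Produce the winter form. Let parents lay for a day or two, then rear the offspring uncrowded at 10 to 15°C with about 10 hours of light daily. Allow one to two months, or longer at the cold end. Adults should be darker and longer winged than your colony flies.
2. Collect adults in batches spanning two or three days, and feed them for a standard week or two in the cold to build reserves. Separate the sexes at least two days before testing, using the female's serrated ovipositor, since young males can lack wing spots.
3. Prepare vials with 5 mL of 1% agar, fully boiled in water. Also pilot 2% agar with only the salts, trace metals and buffer of the holidic (chemically defined) fly diet. D. melanogaster lasts longer on this than on conventional starvation media, particularly phosphate-buffered saline agar, so those can understate how long reserves last. That may not hold for your species in the cold, so use whichever gives longer survival in your pilot. Let the walls dry, because cold flies easily drown in condensation.
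4. Set up ten vials of ten flies per sex, plus a few with food to reveal deaths unrelated to starvation. I'd use 10°C and about 70% humidity, adding 5°C if that better matches your winter shelters. Include summer-form flies if you need that comparison.
5. Score daily, and replace vials weekly or whenever the agar shrinks. Chilled flies can look dead, so tap the vial, watch for leg movement, and confirm at the next check. Record escaped or stuck flies as censored, meaning their survival is known only up to then.
6. Plot Kaplan-Meier curves and report median survival with confidence intervals for each sex and temperature, stating the medium. Repeat with three independent cohorts, accounting for vial in any comparisons.

To confirm that reserves are running out, freeze flies from extra vials at the start, partway through and near death for triglyceride and glycogen assays. If fed flies die nearly as quickly as starved ones, suspect cold injury and test a few degrees warmer. Freeze all waste, since this is a crop pest.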